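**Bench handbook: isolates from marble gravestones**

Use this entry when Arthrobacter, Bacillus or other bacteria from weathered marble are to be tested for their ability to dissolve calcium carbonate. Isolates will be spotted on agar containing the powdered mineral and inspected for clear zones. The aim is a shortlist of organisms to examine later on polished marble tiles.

A clear zone develops when a colony dissolves the suspended grains around it, so the score reflects the medium as well as the organism.

1. **Start with minimal agar containing 2 g/l CaCO₃ and no added sugar.** Although often added to drive acid production, glucose masks dissolution in many cave Streptomyces on this agar and can conceal most positives. That is grounds for checking marble isolates, whose response may differ.
2. **Pour the same agar with 5 g/l glucose for comparison.** Keep the base identical. Glucose stimulates some cave strains on dilute nutrient agar, a reversal probably due to the base.
3. **Spot a dozen or so isolates in duplicate on each.** Keep sterile plates alongside to reveal changes unrelated to bacteria.
4. **Incubate for 4 weeks at 28°C, then log growth and clearing in separate columns.** If both plates remain cloudy, review growth and the nitrogen supply, because an unsuitable medium can mimic inability.
5. **Choose the plates for the remaining isolates.** Use both if any strain needs glucose to clear. If halos appear without sugar and glucose finds nothing more, pour only sugar-free agar.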